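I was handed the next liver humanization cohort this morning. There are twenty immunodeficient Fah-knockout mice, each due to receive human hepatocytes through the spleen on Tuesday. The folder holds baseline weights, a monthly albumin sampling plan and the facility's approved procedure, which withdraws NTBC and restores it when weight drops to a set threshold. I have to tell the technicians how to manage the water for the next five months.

Is weight a timely enough warning here? It fails when the liver gives out before the scale shows much. That is the trouble in Fah-deficient rats, which live only about ten days off NTBC and whose weight does not reliably reflect their liver enzymes. For them I would calibrate a fixed schedule, starting from seven days at 0.2 mg/L and four at 5 mg/L.

These animals are mice, though. They decline over roughly four to eight weeks after withdrawal, which leaves time to notice weight loss and act. Weight-guided cycling is established practice for them, and I have no reason to import timings worked out for another species.

I'll follow the facility procedure as written. I will put each mouse's reference weight and rescue threshold on its cage card, and ask the technicians to weigh at the usual intervals, restore NTBC at the threshold or for signs of illness, and withdraw it again after recovery. Humane endpoints stay the same. Monthly albumin will show whether the grafts are growing, and I'll confirm that by staining at the end.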